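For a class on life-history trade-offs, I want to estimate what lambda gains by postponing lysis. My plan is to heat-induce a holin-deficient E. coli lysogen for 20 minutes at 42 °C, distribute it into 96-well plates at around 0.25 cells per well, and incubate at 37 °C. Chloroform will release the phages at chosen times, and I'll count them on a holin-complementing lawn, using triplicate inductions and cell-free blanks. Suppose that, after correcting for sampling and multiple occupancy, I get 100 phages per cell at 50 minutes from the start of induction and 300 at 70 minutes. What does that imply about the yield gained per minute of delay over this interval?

It implies an average gain of **about 10 phages per cell for each minute of delay** between 50 and 70 minutes: (300 − 100)/(70 − 50). The extra 20 minutes triples the yield.

You might wonder whether a holin-deficient phage fairly represents one that simply lyses later. It would mislead you if holin contributed to making virions, or appreciably slowed production before lysis. However, lambda holin accumulates in the inner membrane with little effect on the cell until it abruptly triggers, collapsing the membrane potential and letting endolysin reach the wall. It has no role in genome replication, head and tail assembly or packaging. Removing its function lets the same production process continue past the normal stopping point, which is exactly the postponement you want to measure. Chloroform then permeabilises the membrane in its place, and the complementing lawn allows the released particles to form plaques.

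For the class, this slope is the benefit side of the trade-off. Two time points give the average over that interval, so the figure applies to those 20 minutes under your growth conditions. The cost is that progeny kept inside the cell cannot start new infections. Students can compare the 200 extra phages gained by waiting with what the first 100 could achieve if released 20 minutes earlier, and see why abundant hosts favour earlier lysis while scarce hosts favour delay.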